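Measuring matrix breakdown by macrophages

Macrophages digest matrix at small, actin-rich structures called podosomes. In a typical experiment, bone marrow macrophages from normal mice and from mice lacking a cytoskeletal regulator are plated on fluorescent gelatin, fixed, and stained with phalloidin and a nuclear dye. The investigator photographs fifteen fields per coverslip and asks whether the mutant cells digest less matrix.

Simply counting dark pixels is unsafe here. A mutation that changes grip or contraction can make cells rip a coating that normal cells leave in place. Because digested areas are often tiny, one rip can rival all the digestion in a field, making an impaired mutant appear normal or overactive.

The essential step therefore precedes thresholding. Examine unprocessed gelatin and phalloidin images from both genotypes, coded to conceal their identity. Digestion usually leaves spots without bright rims, often near actin puncta. A crisp gap bordered by bright, crumpled gelatin suggests tearing. Size is a poor guide, since digested spots merge.

Remove tears and folds from both the background estimate and the degradation mask. Apply one threshold, then divide degraded area by the nuclei in the retained regions of each coverslip. Report torn area, the fraction of cells excluded and the percentage with puncta over digested spots. Compare results with and without exclusion, which may remove the most affected cells. A genotype whose gaps cannot be classified is unquantifiable.

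These criteria have not been formally validated. To test them, add the metalloprotease inhibitor GM6001, which should suppress digestion while leaving tears.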